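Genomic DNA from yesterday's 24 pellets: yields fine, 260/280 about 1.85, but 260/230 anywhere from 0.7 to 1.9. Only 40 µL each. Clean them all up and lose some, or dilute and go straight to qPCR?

Dilute and go straight to qPCR, with a quick inhibition check on the worst samples. The 260/230 ratio is a poor predictor of amplification. If these were column preps, the usual culprit is a trace of guanidine salt, which can spoil the ratio at levels the polymerase tolerates. The ratio also becomes unreliable below about 20 ng/µL, so see whether your low values are simply the most dilute samples.

Bring a few microliters of each to about 5 ng/µL in 10 mM Tris, pH 8, or nuclease-free water, and use 2 µL per 20 µL reaction. Quantify with Qubit or PicoGreen if you can, especially if you are normalizing to input mass rather than a reference gene.

Before running all 24, take the two worst samples and one of the cleanest, and run each in triplicate at the working concentration and at a further fivefold dilution, using a reliable reference assay and a no-template control. The dilution should add about 2.3 cycles. If all three shift alike, within about half a cycle, go ahead. A clearly smaller shift in the dirty samples means inhibition, and the easiest fix is to run everything more dilute, provided your target Cq stays below about 30.

Cleanup is worthwhile only if inhibition persists or your target is too rare to allow dilution. In that case, take 20 µL of each affected sample, add 1.8 volumes of SPRI beads, wash twice with fresh 80% ethanol and elute in 20 µL. Avoid overdrying the beads, since genomic DNA then elutes poorly. Without beads, precipitate with glycogen, a tenth volume of 3 M sodium acetate and 2.5 volumes of ethanol, then wash with 70% ethanol.

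For future column preps, an extra wash and a dry spin in a fresh collection tube usually improve the ratio.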